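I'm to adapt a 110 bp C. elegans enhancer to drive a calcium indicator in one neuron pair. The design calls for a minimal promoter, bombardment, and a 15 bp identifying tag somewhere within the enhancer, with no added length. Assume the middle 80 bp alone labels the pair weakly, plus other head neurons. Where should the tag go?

An end looks free, but only because it can be chopped off, and I would be overwriting it. Those edits make different junctions and distances, so permission for one doesn't carry over. Besides, the middle alone has lost specificity, and may be working in a different way. If I treat an end as spare, I could get dark worms and blame the indicator.

For reasons nobody has established, a core that expresses by itself can fall silent when even one flank is substituted. I can't tell whether mine will.

So I'll try GFP versions first, with the tag replacing the left end, the right end and both, beside matching deletions and the intact enhancer. I'll score the pair and other neurons separately in several marker-positive lines each. I'll accept a position only if brightness and specificity survive. Failing that, I'll ask to move the tag outside the enhancer.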